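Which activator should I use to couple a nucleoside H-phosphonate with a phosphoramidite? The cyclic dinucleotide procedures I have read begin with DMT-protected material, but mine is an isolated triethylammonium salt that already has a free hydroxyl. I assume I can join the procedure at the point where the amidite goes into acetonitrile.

Start from the acid step anyway. It can make a poorly soluble salt dissolve in acetonitrile, which swapping activators will not achieve. If your protecting groups permit, stir the salt in dichloromethane (12 mL/mmol) with water (10 equivalents) and 6% dichloroacetic acid in dichloromethane (12 mL/mmol) for ten minutes. Add pyridine (18 equivalents), concentrate, and co-evaporate three times from dry acetonitrile. Skip any workup. Evidence is limited, so verify that the residue dissolves at about 0.4 M, then couple with amidite (1.3 equivalents) at 0.1 M. You should need no added activator.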